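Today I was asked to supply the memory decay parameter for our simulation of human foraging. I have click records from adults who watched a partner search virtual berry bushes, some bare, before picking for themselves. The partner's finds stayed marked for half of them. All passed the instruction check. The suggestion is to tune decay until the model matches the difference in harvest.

What would that parameter absorb? Once the marks vanish, a few people may simply retrace the partner's search, bare bushes included, however well they understood the instructions. Fitting the mean would turn their accurate location recall into faster decay for every simulated forager.

I'll therefore sort people first, labelling anyone a copier who matches the full set on half or more of the trials showing bare bushes. Then I'll compare copier numbers across conditions and recalculate the harvest gap without them. If little remains, I can't justify modelling it as general decay.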